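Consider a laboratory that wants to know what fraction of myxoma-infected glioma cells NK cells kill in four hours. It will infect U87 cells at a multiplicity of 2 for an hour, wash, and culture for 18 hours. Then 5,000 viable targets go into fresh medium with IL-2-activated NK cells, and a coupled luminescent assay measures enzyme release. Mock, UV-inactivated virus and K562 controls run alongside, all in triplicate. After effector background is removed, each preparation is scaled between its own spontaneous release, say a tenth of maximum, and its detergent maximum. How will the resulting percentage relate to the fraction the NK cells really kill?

My first concern is that myxoma can kill U87 cells by itself, and those deaths might be credited to the NK cells. But cells lost during the first 18 hours are largely excluded by counting viable targets, and the enzyme they released is left behind with the old medium. Viral death during the four-hour assay also occurs in the infected targets-only wells, so it is subtracted. To mislead me, it would have to be much greater in the co-culture wells for reasons unrelated to NK attack. With the same targets and spontaneous release at only a tenth of maximum, I see little room for that. If infection makes cells easier for NK cells to finish off, that is real NK killing.

Next I wonder whether infection changes the amount of enzyme per cell. It may, but each preparation has its own detergent maximum, so even a twofold change cancels, provided the readings are in the linear range. A bias would require the killed cells to hold substantially more or less enzyme than their neighbours, and nothing here suggests that.

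I also consider NK cells dying on contact with targets, since they would release enzyme that the effector-only wells miss. They are much smaller than U87 cells, so many extra deaths would be needed. Over four hours at ordinary effector ratios, I would expect a minor contribution.

So I expect the percentage to approximate the fraction really killed, specifically the fraction lysed by NK cells among targets that would otherwise have survived the four hours. For example, release at 46% of maximum after effector subtraction gives (46 − 10)/(100 − 10), or 40% killing. Cells that are doomed but still intact will be missed, as in any short release assay, but the infected, mock and UV-virus values can be compared as planned.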